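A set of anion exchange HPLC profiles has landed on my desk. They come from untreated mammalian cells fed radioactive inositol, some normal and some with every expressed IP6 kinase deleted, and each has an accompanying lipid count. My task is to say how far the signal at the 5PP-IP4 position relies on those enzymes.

My integration boundaries matter most. Just ahead of 5PP-IP4 comes I(2,3,4,5,6)P5 or its enantiomer, which climbs after kinase deletion, so one wide window would blunt the effect. I will give each peak its own window, scale by lipid counts, and calculate the later peak's fractional decrease. That estimates the kinase-dependent share, provided the background holds steady. Even without stimulation the decrease can be large, though I cannot assume this for every line. Leftover signal need not mean leftover enzyme, and I will describe it as unidentified co-eluting material.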